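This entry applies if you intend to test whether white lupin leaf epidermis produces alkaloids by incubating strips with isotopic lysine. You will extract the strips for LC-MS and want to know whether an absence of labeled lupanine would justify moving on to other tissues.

A blank strip cannot exclude the epidermis. Narrow-leafed lupin peels lose nearly their entire alkaloid content within six hours in B5 feeding medium. The cause is unresolved and white lupin may differ, which you can check by comparing incubated and immediately frozen halves.

Deliver the lysine through the petioles of whole leaves instead. Peel at intervals over a day, freeze both fractions immediately, and compare their labeled lupanine. Use biosynthetic gene expression and mass spectrometry imaging to distinguish synthesis from rapid import. Do this before dismissing the tissue.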